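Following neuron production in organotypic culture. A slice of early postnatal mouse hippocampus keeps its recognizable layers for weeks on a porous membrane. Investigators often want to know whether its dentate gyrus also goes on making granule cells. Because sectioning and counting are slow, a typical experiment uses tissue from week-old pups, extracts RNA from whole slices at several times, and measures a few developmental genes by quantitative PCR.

The choice of transcript largely determines the conclusion. NeuroD1 is attractive because it labels differentiating progenitors in the intact animal. In cultured slices, however, its total mRNA may be almost unchanged after two weeks, even though granule cell output falls roughly tenfold within the first. Glial proliferation should not be expected to dilute the signal away. Continued expression in maturing neurons is one untested explanation.

First, select DCX. If material allows, include Hes5, which reflects the Notch signaling that maintains stem cells.

Second, take the baseline directly after slicing, and harvest again around days 1, 3, 7 and 15. Combine four to six slices per sample. Allowing a recovery week before the baseline conceals most of the change.

Third, find ΔCt = Ct(target) − Ct(reference), then percentage of baseline = 100 × 2^−(ΔCt − mean day 0 ΔCt). In untreated tissue, both genes fall to around half by day 3 and subsequently to 20–30%. Neuron production falls more steeply and cannot be calculated from them.

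Fourth, validate in sister slices. Apply BrdU for 48 hours beginning on day 0 or day 7, culture for a further 14 days, and count cells positive for both BrdU and Prox1 per dentate area. Alternatively, photograph POMC-eGFP slices, which report immature granule cells, daily at fixed exposure and subtract background. Discard any transcript that holds steady as these measures decline.

Fifth, examine other causes. Fresh age-matched tissue controls for normal development, previously unimaged slices for bleaching, and activated caspase-3 staining for progenitor death.

Finally, revalidate for every treatment. Indomethacin can raise the reporter while lowering DCX, and P2Y12 blockade can preserve DCX without the reporter, so a rescue requires counts of newborn cells.

The expected percentages have narrow support, from interface cultures moved to serum-free medium on day 5 and normalized only to ribosomal protein S12. Use the fourth step to test the markers under your own conditions.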